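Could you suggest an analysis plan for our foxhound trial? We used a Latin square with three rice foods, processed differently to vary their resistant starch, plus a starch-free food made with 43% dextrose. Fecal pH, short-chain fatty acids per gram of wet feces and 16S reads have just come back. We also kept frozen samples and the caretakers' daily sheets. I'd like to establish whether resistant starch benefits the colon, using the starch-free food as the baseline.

What you measure in feces is left over after bacteria ferment undigested food and the colon absorbs acids and water. Diarrhea disrupts that whole process, and a dextrose load like yours can cause it, probably through osmosis. The baseline may then show pH about a unit higher, far less short-chain fatty acid (SCFA) and many altered taxa, flattering every rice food.

1. Open the caretakers' sheets before anything else. Summarize stool score, intake and weight change by diet, and add fecal dry matter. Look for scores of 3.5–4 (1 is liquid, 5 is hard). Don't trust fecal output, since runny stool escapes collection. Other groups' findings are mixed, so let your records settle whether this applies. Normal control stools would largely clear the baseline.

2. Assay resistant starch in the foods as fed. Grinding can misrepresent what reaches the colon, and a glucose readout may count dextrose as starch.

3. Calculate dry-basis SCFA as wet concentration divided by dry matter fraction. This handles extra water only, so a surviving gap does not vindicate the control.

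4. Compare every diet with every other, accounting for dog and period. Be suspicious if the rice foods cluster while the dextrose food stands apart.

5. Interpret diversity with the dogs' condition in view. A higher Shannon index can accompany diarrhea.

6. If the control caused diarrhea, identify that as the probable driver and refit using only tolerated foods. Should just one remain, you cannot determine the resistant starch effect. Should the sheets lack stool observations, say that diarrhea is still a likely explanation.

7. Next time, use pregelatinized starch or a thoroughly extruded version of the recipe as the control, and pilot its tolerance.

Be prepared for a modest answer. Below roughly 2%, quadrupling resistant starch may hardly alter total SCFA or microbiota. Your foods also differ in processing, and a flat response would not exclude benefits at other doses.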